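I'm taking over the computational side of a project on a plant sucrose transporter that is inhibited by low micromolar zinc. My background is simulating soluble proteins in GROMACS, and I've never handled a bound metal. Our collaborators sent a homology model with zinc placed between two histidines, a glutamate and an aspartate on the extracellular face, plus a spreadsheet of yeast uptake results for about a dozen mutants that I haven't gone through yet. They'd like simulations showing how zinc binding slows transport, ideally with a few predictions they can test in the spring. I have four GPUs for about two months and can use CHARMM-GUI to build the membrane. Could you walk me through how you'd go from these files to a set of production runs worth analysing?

Start with the spreadsheet, because the zinc placement is still a hypothesis. Look for mutants that retain uptake but lose zinc inhibition, giving alanines the most weight. If these match the proposed ligands, proceed. If they point elsewhere, revise the site, and if the ligands are untested, request those mutants now. Doubt any ligand whose alanine mutant is inhibited normally, even if lysine or cysteine there gives a modest shift: lysine can act at a distance, and cysteine can create a new contact. Some sites do tolerate losing a ligand, so check by requesting mutants of nearby candidates and looking for a zinc-bound homologue structure.

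Next, since a modelled loop can put the wrong residue beside zinc, compare the model with an AlphaFold prediction and, if it is a SUC/SUT protein, the outward-open Arabidopsis SUC1 structure. Assign protonation with PROPKA, then set the zinc ligands by hand: deprotonated carboxylates and neutral histidines with the coordinating nitrogen unprotonated. Choose the proton-coupling aspartate's state deliberately too.

In CHARMM-GUI, orient with PPM and use CHARMM36m, POPC/POPE with some sitosterol, and 150 mM KCl at about 300 K. Run the supplied equilibration, then another 50 to 100 ns, with 2 fs production steps.

Default nonbonded zinc tends to become six-coordinate and distort sites. I'd inspect the geometry in short pilots, first unrestrained, then with the supported ligands restrained near 2.0 to 2.1 Å. An Amber bonded model from MCPB.py is better if exact geometry matters, but means building with Amber force fields. Restraints and bonds both impose the site, so its stability proves nothing about binding. Even unrestrained zinc can hold on to a wrongly placed carboxylate.

Run four conditions, with and without zinc, each with and without sucrose, using three independent 1 µs replicates apiece. At roughly 100 to 200 ns per day per GPU, that takes two to four weeks, but benchmark first and run one job per GPU.

You are unlikely to see a transport cycle, so ask whether zinc restricts gate closure or changes sucrose contacts, and trust only differences that recur across replicates. Spend the remaining time on umbrella sampling of gate closure if nothing moves, or otherwise on two or three mutants. The most useful predictions will lose zinc sensitivity while preserving uptake.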